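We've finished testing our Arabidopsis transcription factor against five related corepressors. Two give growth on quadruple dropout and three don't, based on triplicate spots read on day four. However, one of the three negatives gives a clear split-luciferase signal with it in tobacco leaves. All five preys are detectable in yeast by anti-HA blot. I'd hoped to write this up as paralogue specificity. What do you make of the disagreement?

My best bet is a false negative in yeast. Quadruple dropout on day four is a stringent threshold, and a blot shows that the prey is made, without showing that it's folded or nuclear. That paralogue may simply bind more weakly. A real pair also sometimes activates the reporters in only a minority of colonies, which three spots can miss. Alternatively, it may need a plant modification or bridging protein, possibly a tobacco corepressor. The luciferase signal could also be nonspecific, since overexpressed proteins can bring the halves together.

First, spot dilutions of all five on -Leu/-Trp/-His with 0, 1 and 5 mM 3-AT beside empty-vector controls, and read through day seven. Growth above the controls would point to weaker binding. Since your claim rests on the negatives, also patch 100 separate colonies per negative pair and empty-vector control on quadruple dropout. Even a small responding fraction counts if it exceeds the controls in independent transformations. Swap orientations if it stays negative.

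Then compare all five in leaves, with expression checked, over three independent infiltrations. Include an unrelated nuclear protein and, ideally, your factor with its binding motif mutated (the EAR motif, if it has one). If the mutation removes the signal from your two positives but not the disputed pair, suspect background or a second site. If the signal is specific but yeast gives few or no positives, a pull-down with purified proteins will test direct binding.

I wouldn't claim strict specificity yet. You can write that interaction was detected for two of five in yeast under stringent selection and a third associated in leaves, and call it a paralogue preference if the ranking holds in both assays.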